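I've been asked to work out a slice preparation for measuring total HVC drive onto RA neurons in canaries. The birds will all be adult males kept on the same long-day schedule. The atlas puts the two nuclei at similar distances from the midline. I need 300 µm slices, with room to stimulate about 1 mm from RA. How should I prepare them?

Season is the obvious nuisance in canaries, but these birds will share a photoperiod.

What I'm tempted to do is infer a path from two coordinates. Knowing where a cable starts and stops says little about its course, and a thin cut keeps only what runs within it. If these axons approach RA from one side, my electrode will reach just a fraction of them, and I'll call that fraction the total.

That is probably why zebra finch slices seem to keep fewer HVC inputs when cut straight parasagittally than when cut obliquely. The support is slight, and I can't assume that canaries need the same angle.

So I'll borrow the finch mounting as a first guess: split at the midline, then glue the medial face to a 26° ramp, dorsal side downhill. Each pilot bird's other hemisphere will be cut flat. Maximal evoked current will decide between them, provided that single-fiber currents are similar. If tilting gains nothing, I'll check its direction and try nearby slopes before settling the protocol.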